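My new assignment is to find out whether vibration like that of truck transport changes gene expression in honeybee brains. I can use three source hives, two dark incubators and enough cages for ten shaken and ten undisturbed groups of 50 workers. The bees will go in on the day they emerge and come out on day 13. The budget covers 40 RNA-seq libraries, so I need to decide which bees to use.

Most people would match ages, take a few bees from a couple of cages, and sequence them. That won't guarantee me comparable groups. Caged workers have split into nurse-like and forager-like states by their eighth day, darkness notwithstanding, and the forager-like fraction differs among cages by more than chance. If my shaken sample happened to be rich in forager-like bees, I could mistake that for a vibration response or miss a real one.

About ten times more brain genes differ by state than by gut microbiota treatment. I can't carry that ratio over to vibration, but my bees' age and group size fall where the split is known, so I'll assume both states are present.

First, I'll pick bees at random from all twenty cages, taking more than I can sequence. I also need nurses and returning pollen foragers from the three hives as references.

At dissection I'll weigh bodies and guts and have the hypopharyngeal glands scored blind. Every brain goes to −80°C under the same number as its carcass. That link matters most, since it lets me learn what a bee was before paying for her library.

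Next comes the cuticular hydrocarbon profile. I'll steep each gutted thorax and abdomen in hexane for ten minutes, bring the extract down to about 100 µL, and run gas chromatography–mass spectrometry. I'll express peaks as relative areas and cluster caged and hive bees together, using Euclidean distances and Ward's criterion. If mine fall with both references, states are mixed. I expect some intermediates. Lower average weights and more degenerated glands in the forager-like cluster would back up the labels.

Given a mixture, I'll first try choosing classified brains so that both treatments have the same composition. It costs bees without an assured gain, and if vibration itself shifts state, I'd be removing part of its effect. I'll note the shares in the random sample, try balancing on a small subset, and leave the other brains frozen until I've looked at it.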